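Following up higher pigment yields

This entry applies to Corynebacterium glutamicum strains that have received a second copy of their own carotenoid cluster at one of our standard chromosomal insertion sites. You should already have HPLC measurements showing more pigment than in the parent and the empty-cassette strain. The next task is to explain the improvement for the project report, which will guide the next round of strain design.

These measurements reflect two simultaneous changes, an extra cluster and a new chromosomal context. Relocation alone may reproduce the whole gain or none of it. The limited evidence from Streptomyces is mixed, so test whether it applies here.

1. Delete all native genes carried on the construct and confirm pigment loss, because leftovers would become duplicates.
2. Insert the same sequence-checked construct at the same site in the mutant and parent. This supplies the essential comparison, which an empty cassette cannot provide.
3. Confirm junctions and copy numbers, since unnoticed copies would mislead you.
4. Culture several independent clones beside the parent and empty-cassette strain, so that clonal variation is visible.
5. Subtract the empty-cassette titer from the relocated-copy titer to estimate the effect of moving. Subtract the relocated-copy titer from the two-copy titer to estimate the native copy's contribution. A gain only in the first means relocation suffices, a gain only in the second supports dosage, and gains in both suggest both.
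6. Treat transcript time courses as supporting information, because either cause can increase expression.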